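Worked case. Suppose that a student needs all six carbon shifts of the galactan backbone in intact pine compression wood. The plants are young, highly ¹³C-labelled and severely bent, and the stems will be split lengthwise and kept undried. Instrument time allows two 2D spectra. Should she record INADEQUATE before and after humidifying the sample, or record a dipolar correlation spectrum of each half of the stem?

Solution. The first route depends on the target giving narrow lines, as it does in more familiar samples. Linewidth, however, reflects a molecule's circumstances. Rapid motion averages its local environments into one sharp signal. Where packing is irregular and motion restricted, the signal spreads out and merges with its neighbours.

Galactan is mobile in primary walls, but in compression wood it is comparatively rigid and disordered, even when never dried, and it overlaps cellulose. Since this wood is low in water, humidifying it sounds sensible, but the limited evidence suggests that resolution barely improves. The student would probably spend both spectra obtaining the same incomplete assignment.

She should take the second route, using cross-polarisation proton-driven spin diffusion. A mixing time of 30 ms links the distinctive galactose C4 mostly to carbons of its own residue, whereas 400 ms would bring in adjacent polymers. The galactan-poor opposite wood, recorded and processed identically, supplies the background.

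She then extracts the 78.5 ppm slice from each spectrum and subtracts opposite wood from compression wood, trying several scale factors around that which matches cellulose at 89 ppm. The stable peaks should be C1 near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm. Repeating the subtraction at 69.5 ppm gives the terminal residues.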